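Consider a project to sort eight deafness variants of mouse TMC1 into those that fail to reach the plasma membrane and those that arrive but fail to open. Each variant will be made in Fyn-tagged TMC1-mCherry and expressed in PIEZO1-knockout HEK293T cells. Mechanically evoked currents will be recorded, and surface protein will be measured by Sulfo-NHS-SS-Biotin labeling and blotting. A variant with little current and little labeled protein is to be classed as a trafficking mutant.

The parent construct of this panel itself labels only weakly in these cells, although imaging, fractionation and currents place it at the surface. A normally delivered variant that cannot open could therefore give little current and a faint band, and be misclassified. Fyn-tagged human TMC1 and mouse TMC2 label well, so neither can validate the assay for mouse TMC1. Inaccessible extracellular lysines are a possible explanation, resting only on predicted structures.

The classification should be built around two references, wild-type mouse TMC1 with the Fyn tag and the same protein without it, which is retained inside the cell.

1. Examine each variant's predicted structure for free extracellular lysines.
2. Biotinylate both references beside the variants. Unless the references separate clearly, a faint variant band cannot establish a trafficking defect.
3. Coexpress EGFP-CAAX with every construct and collect confocal images under matched settings.
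4. Calculate the Manders coefficient as the marker intensity in mCherry-positive pixels divided by total marker intensity. Expect an average near one half for the tagged wild type and 1% or less for the retained control. This contrast is the main basis for sorting variants, though it does not give the proportion of TMC1 at the surface.
5. Isolate plasma membranes and blot them. Because the retained control also appears in this fraction, score the increase over it.

Suspect a trafficking defect when neither imaging nor labeling distinguishes a variant from the retained control. Keep a silent variant as a candidate gating or conduction mutant when its imaging and fractionation resemble the tagged wild type, however faint its biotin band. Since that assignment depends on insertion, which overlap cannot prove, stain an extracellular epitope on intact cells before making it final.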